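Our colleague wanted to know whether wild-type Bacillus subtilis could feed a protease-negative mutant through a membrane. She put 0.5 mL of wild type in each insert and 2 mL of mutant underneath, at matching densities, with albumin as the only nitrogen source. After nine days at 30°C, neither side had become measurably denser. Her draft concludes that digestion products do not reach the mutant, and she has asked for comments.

That conclusion does not follow, because the wild type stalled too. At matching densities, volumes set the mutant fraction: 2/(2 + 0.5) = 0.8. So many non-producers can stop both strains, probably by draining nutrients the producers need to multiply.

Put wild type underneath, lowering the fraction to 0.2, where rescue is expected. Include wild-type inserts over cell-free medium to distinguish suppression from dilution. Results elsewhere are mixed, and some organisms' mixtures catch up with or outyield pure producers. She should therefore also vary ratio and albumin concentration within one layout, following every culture to its plateau.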